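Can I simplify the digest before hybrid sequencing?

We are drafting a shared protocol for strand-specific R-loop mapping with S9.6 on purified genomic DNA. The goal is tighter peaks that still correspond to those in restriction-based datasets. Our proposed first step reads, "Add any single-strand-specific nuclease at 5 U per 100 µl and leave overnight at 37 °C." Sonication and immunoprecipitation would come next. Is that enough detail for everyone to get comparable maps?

The word "any" is the trouble. Some readers will pick mung bean nuclease and others S1, and at exactly that dose they behave differently. On Arabidopsis DNA, mung bean nuclease produces a highly strand-specific map closely resembling the restriction-based one. S1 produces a much poorer likeness, and known peaks stand out less. Why it does so is still an open question, but you don't need the answer to choose.

Have the protocol say: "Digest with mung bean nuclease (TaKaRa), 5 U per 100 µl, overnight at 37 °C. Do not replace it with S1 at this dose. Purify with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate with S9.6, and prepare a single-stranded DNA library."

That combination narrows most peaks and leaves far fewer edges at restriction sites than a restriction digest does. The overnight recipe works for Arabidopsis seedlings, so tell users of other species to start there and check that RNase H pretreatment erases their signal. Put the enzyme's name in before you circulate the draft.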